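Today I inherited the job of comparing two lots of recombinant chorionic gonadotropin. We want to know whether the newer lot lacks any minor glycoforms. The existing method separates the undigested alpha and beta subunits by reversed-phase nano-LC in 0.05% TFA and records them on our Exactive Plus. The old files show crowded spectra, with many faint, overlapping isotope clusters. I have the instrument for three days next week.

Before counting anything, I need to know how much of that crowd is protein carrying TFA. Such adducts imitate extra glycoforms while draining signal from real ones.

My instinct is to raise in-source CID, but on this instrument the full 100 V may achieve nothing. All Ion Fragmentation (AIF) at just 10 eV can take adducts from around a third to a few percent. It uses the gas-filled collision cell, possibly transferring energy better, so the smaller number is misleading. That is my first change.

I need a yardstick. I will follow three glycoforms, one strong, one medium and one weak, summing the top three isotope peaks over the top three charge states. Then I will sum their satellites likewise, at m/z offsets of n × 113.993/z for n = 1, 2 and 3 at charge z. Triplicates of each condition will give me unadducted intensity and the adducted-to-unadducted ratio.

What about less TFA? Halving it should boost signal but leave the adducts, and mixing in difluoroacetic acid (DFA) leaves them too. I will try a complete swap to 0.05% DFA with AIF, which should nearly abolish them. My offsets then become n × 96.002/z, and I must pick charge states afresh because they move up by about one. The subunits may elute earlier and overlap. Since 0.1% DFA would sacrifice the faint forms I care about, my fallback is TFA with AIF.

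Both lots will get whichever method yields the most clean, non-overlapping glycoform patterns above 10,000 in every replicate. I must also see whether enabling AIF increases 291.095 Da sialic acid losses, as unchanged charge states are only indirect comfort.

These expectations rest on little evidence, so I will run a matched pair with in-source CID on and off as well. Any compositions I assign will remain tentative.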